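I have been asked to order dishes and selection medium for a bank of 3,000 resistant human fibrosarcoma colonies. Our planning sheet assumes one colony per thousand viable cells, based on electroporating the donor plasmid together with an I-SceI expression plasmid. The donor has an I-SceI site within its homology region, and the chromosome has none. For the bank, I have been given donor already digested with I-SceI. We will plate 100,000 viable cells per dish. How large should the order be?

A resistant colony arises only when donor DNA survives delivery, reaches the nucleus and integrates. The frequency on our sheet describes DNA that entered as a circle and was cut inside the cell. My tube holds linear DNA, and in these cells I should expect only about a third as many colonies from it. Degradation may be responsible, although that is unproven.

The number of dishes equals desired colonies divided by the product of integration frequency and viable cells per dish. Copying the sheet gives 3,000 / (0.001 × 100,000), or 30 dishes, which would probably leave me with about 1,000 colonies. For the digested stock, I need about 90 dishes and three times the cells and medium.

Alternatively, I can keep to 30 dishes by electroporating 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. I will recommend that.

The threefold allowance rests on narrow evidence, and carrier DNA may explain part of it, so I will check it before the full run.

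1. I will compare digested donor, circular donor with nuclease, and uncut donor without nuclease, matching total DNA with empty vector.
2. I will select at several densities and plate about 500 unselected cells per condition to measure plating efficiency.
3. I will divide resistant colonies by the product of cells plated and plating efficiency, then recalculate the order using the frequency for the form we choose.

If the bank must contain targeted edits, tripling the dishes will not rescue it, because pre-cut donor may yield none. I would then use circular donor cut about 1 kb from the edit, further divide the dish count by the targeted and retention fractions, and verify both junctions and the edit itself.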